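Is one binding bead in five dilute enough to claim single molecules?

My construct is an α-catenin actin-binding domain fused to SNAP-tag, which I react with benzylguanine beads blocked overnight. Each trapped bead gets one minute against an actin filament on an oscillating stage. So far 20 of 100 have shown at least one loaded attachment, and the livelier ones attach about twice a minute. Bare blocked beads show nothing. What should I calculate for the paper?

Your 20% may mix two kinds of bead. Those with anchored protein can keep binding. Others bind only once, probably through an adsorbed molecule that the load removes, and bare beads cannot reveal them.

The evidence for this is qualitative and comes from one protein, so run your own control. Leave out the benzylguanine, but keep the blocking, SNAP fusion incubation and washes identical.

Then define active as two or more separate loaded attachments. The control beads should almost never qualify. If they do, tighten the washes or the threshold. Single-attachment beads stay in the denominator and get reported, but supply no lifetimes.

You will need longer searches. A real molecule with event rate k fails this test in time T with probability exp(−kT)(1 + kT). At your rate, that is about 40% for one minute and under 2% for three.

Adjust the concentration until the repeating fraction f is near 0.1. With λ = −ln(1 − f), report the expected multiple-molecule share, 1 − λexp(−λ)/f, which is about 5%. Also give the conservative figure with single attachments included, and take lifetimes only from repeaters that always release in one step.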